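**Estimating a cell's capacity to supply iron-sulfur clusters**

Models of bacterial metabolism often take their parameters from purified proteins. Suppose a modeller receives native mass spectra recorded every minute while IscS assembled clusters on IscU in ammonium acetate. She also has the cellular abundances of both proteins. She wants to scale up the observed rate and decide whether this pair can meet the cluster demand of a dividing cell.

Scaling this rate directly could suggest a supply shortfall that really reflects acetate's inhibition of assembly. No fixed multiplier repairs it, because desulfurase activity and assembly need not fall equally. The reaction should be remeasured anaerobically in 200 mM ammonium formate, pH 8.0. Formate's own partial inhibition is estimated first, from the ratio of initial 456 nm slopes for matched reactions in formate and in 50 mM Tris, 150 mM NaCl, pH 8.0. Even when optical and MS curves agree, the rates support comparisons within formate and cannot alone establish cellular capacity.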